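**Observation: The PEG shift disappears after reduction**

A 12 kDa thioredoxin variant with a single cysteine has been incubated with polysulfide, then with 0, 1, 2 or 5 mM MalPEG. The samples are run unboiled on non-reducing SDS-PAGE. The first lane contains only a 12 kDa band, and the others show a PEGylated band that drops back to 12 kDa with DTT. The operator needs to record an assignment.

**Check:** This pattern can mislead when polysulfide has crosslinked two subunits, because MalPEG treatment can convert that dimer into reversibly labeled monomers. Look for dimer in treated protein that received no label. Your 0 mM lane supplies the answer: it contains only monomer, so the concern does not apply. With one cysteine, an internal bridge is also impossible.

**Action:** Interpret the shift normally. DTT releases PEG attached through added sulfur, so record the result as supporting a persulfide or longer sulfur chain. No repeat is needed.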